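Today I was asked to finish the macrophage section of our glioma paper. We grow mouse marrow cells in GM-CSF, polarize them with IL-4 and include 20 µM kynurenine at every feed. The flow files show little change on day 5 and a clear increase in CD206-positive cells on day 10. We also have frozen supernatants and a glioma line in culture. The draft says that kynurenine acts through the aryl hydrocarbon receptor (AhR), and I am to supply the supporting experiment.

Why would it take ten days? These cells have kynurenine 3-monooxygenase (KMO), kynureninase and 3-hydroxyanthranilate dioxygenase, so they could be making quinolinate throughout. That is my likeliest mediator. Showing that AhR target genes switch on would tell me the receptor is engaged, but not what raises CD206.

First, I'll compare vehicle with kynurenine, quinolinate and NAD+, each at 20 µM, on days 3, 6 and 10. I expect quinolinate to lead kynurenine by a few days. NAD+ checks whether the activity lies further along the pathway, which I doubt.

Second, I'll send the supernatants for mass spectrometry, then trace labeled kynurenine in fresh cells and medium. The appearance of quinolinate will set my final endpoints. I'll test glioma cells separately and transfer their medium onto macrophages, because the tumor may supply kynurenine while macrophages finish the job.

Third comes the experiment the paper depends on. I'll run vehicle, kynurenine and quinolinate with and without the KMO inhibitor UPF648, verifying that quinolinate production drops. If conversion matters, kynurenine will stop working and quinolinate will bypass the block. If both fail, I'll suspect toxicity or an off-target effect. A kynureninase knockout would provide independent support.

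Fourth, I need function, so I'll measure CD8 T-cell proliferation in co-culture. I'll start near five T cells per macrophage and adjust until control macrophages barely suppress.

Only then will I turn to receptors. The proposed route is that released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. NMDA should mimic quinolinate and add little on top, while an antagonist should cancel it. The receptor evidence is mostly pharmacological, so I'll include a knockdown and blot for Foxo1 and PPARγ.

If we make no quinolinate, or kynurenine survives a verified block, I'll return to direct signaling or another branch. Either way, I can't exclude an AhR contribution without blocking it in these macrophages.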